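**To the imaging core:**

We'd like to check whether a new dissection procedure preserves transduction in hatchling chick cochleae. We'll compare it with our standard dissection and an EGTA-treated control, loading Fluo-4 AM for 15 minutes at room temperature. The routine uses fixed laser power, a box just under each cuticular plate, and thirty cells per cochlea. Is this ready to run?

**Reply:** Your box yields one number from a crowded region whose contents may behave differently. When only some contributors respond, the rest can bury their response. Behavioural researchers meet this when trained mice tend to switch sides after mistakes, yet inattentive stretches of choosing one side swamp that tendency in the combined data.

In your images, the swamping would come from bright spots beneath the cuticular plate. They persist after tip links break, probably because they are dye inside mitochondria and vesicles. Your short loading reduces this without removing it. The spots should mask a fall rather than reverse it, but all three groups could look alike, and you might approve a dissection that destroys transduction.

Please move the measurement to the lower half of the cell before booking. Collect full-depth stacks without saturating the somata, and view each cell from the side. Use intensity profiles to confirm that a box running from the midpoint to just inside the base clears the spots, then apply it to every group. Your EGTA control should read about half the standard preparation. Once it does, compare the new dissection against those two.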